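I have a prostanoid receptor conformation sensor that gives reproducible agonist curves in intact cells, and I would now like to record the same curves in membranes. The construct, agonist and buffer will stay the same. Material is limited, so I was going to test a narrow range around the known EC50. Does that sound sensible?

Design for an EC50 roughly 10 to 30 times your cellular value. Breaking cells frequently weakens ligand binding at these receptors, which shifts even a direct conformational readout in the same buffer. A narrow series could capture only the foot of the curve.

Space eight doses at half-log intervals from 0.3 to 1,000 times the known EC50, as far as solubility allows. This also works if nothing changes, which matters because reports from different groups disagree. Test intact cells side by side, make sure each preparation saturates, and report the shift you actually find.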